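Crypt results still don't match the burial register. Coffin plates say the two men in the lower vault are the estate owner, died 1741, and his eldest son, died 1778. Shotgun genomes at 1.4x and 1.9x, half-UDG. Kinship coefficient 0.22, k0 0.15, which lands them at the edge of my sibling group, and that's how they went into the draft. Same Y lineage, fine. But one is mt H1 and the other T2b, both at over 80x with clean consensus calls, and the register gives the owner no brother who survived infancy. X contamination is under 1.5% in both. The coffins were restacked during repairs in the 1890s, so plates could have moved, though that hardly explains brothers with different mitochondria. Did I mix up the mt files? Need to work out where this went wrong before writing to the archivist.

I probably didn't mix up anything: they look like father and son, just as the plates say. A son gets his mitochondria from his mother, so H1 and T2b with a shared Y is no conflict. The mistake is my sibling label. Kinship of 0.22 and k0 of 0.15 imply k1 of 0.82 and k2 of only 0.03, whereas full brothers should have k2 near 0.25. Residual damage, genotype error or mismatched allele frequencies can lift k0 above zero, and even at this depth a parent and child can occasionally plot among siblings.

Before writing, I'll check it properly:

- I'll impute each genome separately with GLIMPSE and run ancIBD, then cross-check with KIN or windowed mismatch rates along the chromosomes. Father and son share one copy along essentially every autosome, while brothers have long stretches sharing none or both.
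- I'll rerun from genotype likelihoods in NgsRelate, using transversions, well-matched European frequencies and MAF above 5%. I expect k0 to fall, but if both chromosome checks agree, I'll trust them either way.
- Only if long unshared stretches appear will I consider a paternal half-brother or grandson, and revisit the plates. Recalling mt from the nuclear analysis BAMs will settle any file swap.

Then I'll correct the draft and check segments for all my first-degree pairs, including those well inside the sibling group. Assuming the segments agree, I can tell the archivist that the DNA supports the register. It doesn't show which man is the father, so that rests on the plates, coffin styles and skeletal ages compared with the recorded ones.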